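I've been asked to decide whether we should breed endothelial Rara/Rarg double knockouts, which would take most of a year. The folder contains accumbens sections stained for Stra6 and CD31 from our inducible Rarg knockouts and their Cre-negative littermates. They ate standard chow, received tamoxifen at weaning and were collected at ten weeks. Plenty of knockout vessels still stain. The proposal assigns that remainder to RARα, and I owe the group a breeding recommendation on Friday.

The cross is only justified if vessels can induce Stra6 without RARγ, and these sections cannot tell me that. Chow is rich in vitamin A, so Stra6 was already on when the receptor was deleted. Such expression can linger for weeks and look just like compensation. Waiting longer would be an unreliable fix. I need the receptor gone before the gene is induced.

1. I'll put the next pregnant dams on vitamin A-free food at embryonic day 14 and continue through nursing. Starting with our weanlings is untested, and their liver stores could defeat it.
2. I'll wean onto the same food at three weeks, watching growth and health.
3. At four weeks, both genotypes will get 2 mg tamoxifen intraperitoneally daily for three days.
4. At five weeks, I'll move six or seven per genotype to matched food with 14,000 IU/kg vitamin A. This brings back the control signal. Additional mice of each genotype will stay depleted.
5. At six weeks, I'll perfuse and measure the percentage of CD31-positive vessel length positive for Stra6 in the rostral medial accumbens shell. I'll score strong and weak staining separately, expecting the difference mainly in strong staining. The meninges will show whether the stain worked.
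6. I'll check that depleted mice are low and refed controls match continuously supplemented mice, adjusting the feeding periods if necessary.
7. Taking induction as refed minus depleted signal, I'll calculate dependence as 1 − (knockout induction / control induction).

A value near one would leave little induction for RARα to explain. Substantial induction despite verified deletion would make the cross worth considering. The old sections remain a maintenance comparison, since established expression might be sustained differently, and surviving protein is only a plausible explanation for it. On Friday I'll recommend holding the cross until this cohort is scored.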